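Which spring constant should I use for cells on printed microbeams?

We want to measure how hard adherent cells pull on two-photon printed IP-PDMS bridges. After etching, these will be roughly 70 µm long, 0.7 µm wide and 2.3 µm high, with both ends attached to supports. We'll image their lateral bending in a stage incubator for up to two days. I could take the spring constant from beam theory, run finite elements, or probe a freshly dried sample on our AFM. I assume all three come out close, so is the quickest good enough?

They won't come out close, and none of them gives the stiffness your cells feel. For bridges like these, the dried sample reads about six times the value in liquid. Beam theory with a dry modulus near 6 MPa gives about an eighth of the wet value, and nonlinear finite elements at 1 nN give about a third. Every force inherits the error.

Use your AFM, but run it with the sample submerged and push in the direction the cells pull. Immersion is what matters most. Going on to 37°C, or spending two days in medium, adds little further change.

First, put some bridges right at the substrate edge, where a probe can reach them. Process them as you would for cells. If your etch is 60 seconds in 0.57 M tetrabutylammonium fluoride in DMSO, they get that too. Turn the substrate through 90°, fix it in place and cover it with medium.

Next, pick a calibrated tipless cantilever within threefold of the bridge's stiffness. Wet bridges are around 0.002 N/m, so a k_c of about 0.005 N/m works. Collect slow curves of force versus piezo travel on a rigid part of the substrate and at the middle of a bridge. Good starting settings are a 1.2–2 nN setpoint and 3–8 µm of travel.

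Then calculate S = rigid slope/bridge slope and k = k_c/[(S − 1)cos²θ], where θ is your cantilever's tilt, for example 10°. Repeat in warm medium over the length of a run.

Also drive a few wet bridges out to 3–4 µm, since cells often reach 2–3 µm and the bridges could stiffen when stretched that far. If the plot curves, look up your forces on it. If it is linear, use F = kδ for a central deflection δ. For a cell a fraction ξ of the way along, take δ at the cell and use F = kδ/[64ξ³(1 − ξ)³].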